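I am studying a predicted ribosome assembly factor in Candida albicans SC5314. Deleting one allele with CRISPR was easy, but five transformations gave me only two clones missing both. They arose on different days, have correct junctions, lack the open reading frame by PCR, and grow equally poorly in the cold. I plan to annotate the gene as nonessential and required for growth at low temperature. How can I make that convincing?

The natural first move is to isolate a third null and repeat the PCR. However, whatever allowed the first two to survive could recur in the third. SC5314 is heterozygous, and your deletion may be tolerated only after extensive loss of heterozygosity (LOH), which could itself cause cold sensitivity.

Spend the effort on genome sequencing. Include the exact stock you transformed, both nulls, single-allele deletions and unrelated CRISPR edits. Select the stock's heterozygous sites, then plot alternate reads over total reads along each chromosome. LOH appears where values leave 0.5 for 0 or 1. To distinguish chromosome loss from copy-neutral change, calculate 2 × window depth / median nuclear depth in 500-base windows.

Tracts just as frequent in controls point to your protocol. Tracts peculiar to nulls suggest selection, though two clones can easily share a haplotype by luck.

Annotate the gene as dispensable under your conditions only if the nulls keep parental heterozygosity without other suspect changes. If both have large LOH, neither claim is settled. Repress a covering copy in a confirmed heterozygous strain and sequence survivors, then assess cold growth with matched add-backs.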